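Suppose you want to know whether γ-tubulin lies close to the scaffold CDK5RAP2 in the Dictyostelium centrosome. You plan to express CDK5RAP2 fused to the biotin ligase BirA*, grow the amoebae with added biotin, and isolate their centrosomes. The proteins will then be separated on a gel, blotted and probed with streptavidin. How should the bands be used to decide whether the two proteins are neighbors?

It is natural to expect the fusion to give the strongest band, with other proteins fading in order of distance. Fusions commonly do give the strongest band, but intensity need not follow proximity. In isolated Dictyostelium centrosomes, γ-tubulin stays faint when CDK5RAP2 carries BirA*. It stays faint even when it carries the ligase itself, yet that fusion labels CDK5RAP2 strongly. Ranking the bands could cost you both a real neighbor and a working construct.

The reason may be that γ-tubulin accepts biotin poorly, although scarcity in the preparation, or loss of labeled molecules to the discarded soluble pool, would look the same. The procedure is identical in each case.

1. Confirm that the original fusion reaches the centrosome, and compare its labeling with a ligase-only control. A partner clearly above background needs no second strain.
2. For a faint partner, as γ-tubulin will be, build a strain with that partner as the bait. This is the step that matters most. Keep BirA* so that the strains are easy to compare.
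3. Check by microscopy that the new fusion localizes correctly.
4. Prepare both strains and the ligase-only control alike, and blot them side by side. Detect biotin with streptavidin, and locate both proteins with antibodies.
5. In the new strain, look for labeling of CDK5RAP2 above background, in a band distinct from the fusion's own.

If only other proteins are labeled, leave the pair unconfirmed and try another method, since both directions can miss a neighbor. If nothing exceeds background, check expression, ligase activity and biotin supply.

A positive result reveals the missed neighbor without explaining why it was missed. When the correctly localized γ-tubulin fusion labels CDK5RAP2, accept proximity and keep the strain, however weak the fusion's own band.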